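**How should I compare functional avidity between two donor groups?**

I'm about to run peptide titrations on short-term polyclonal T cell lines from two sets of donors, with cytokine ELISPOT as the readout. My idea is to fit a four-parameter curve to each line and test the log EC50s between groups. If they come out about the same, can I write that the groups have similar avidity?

The word that catches my eye is "polyclonal". Each line is a mixture, and mixtures can share a midpoint while behaving differently when peptide is scarce. This happens with Gag293-specific CD4+ lines in IFN-γ ELISPOT. HIV controllers and treated patients both have EC50s in the low micromolar range, but controller lines commonly respond at tens of nanomolar or less, and patient lines rarely do. The favoured explanation is that a few high-avidity cells produce that tail while the rest determine the EC50.

Your system may or may not have such a difference. Those same groups show none with CMV, Gag161 or Gag263 peptides, and the matter is unsettled for CD8+ lines and other cytokines. Here is how to find out.

1. Titrate from 4 µM down to approximately 10 pM. A shorter range might be enough, but every line must hit background before your last dilution. Add dilutions if one doesn't.
2. Set aside several no-peptide wells per line, and make sure neither group runs a higher background.
3. Fit your EC50s as planned.
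4. For each line, also find the most dilute peptide that gives at least two times background, and compare those values between groups.
5. Account for response size. Lines with more spots at the top remain positive further down, so step 4 can't demonstrate higher avidity by itself. At each dose, compute (count − background) ÷ (that line's top count − background).
6. Plot these fractions for all the lines in each group, and look at the low doses.

If one group still sits above the other there, write that the EC50s are similar but low-dose sensitivity differs, and show both. If the scaled curves lie together and the EC50s agree, write "similar functional avidity" and give any difference in response size as its own finding.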